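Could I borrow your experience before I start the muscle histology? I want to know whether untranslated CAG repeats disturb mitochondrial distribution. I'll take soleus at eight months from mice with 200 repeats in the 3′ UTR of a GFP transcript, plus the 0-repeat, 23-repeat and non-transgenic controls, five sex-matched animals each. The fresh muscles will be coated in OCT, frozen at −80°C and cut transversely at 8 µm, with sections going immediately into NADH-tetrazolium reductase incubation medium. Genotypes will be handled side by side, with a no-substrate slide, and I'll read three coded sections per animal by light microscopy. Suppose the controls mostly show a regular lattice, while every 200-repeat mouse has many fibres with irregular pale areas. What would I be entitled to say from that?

Let's follow the signal from the fibre to the slide. We start with enzymes in membranes between the myofibrils, and freezing preserves their activity but can displace them. Slow cooling in a −80°C freezer, especially under thick OCT, produces ice holes, so we should use minimal OCT and freeze rapidly in chilled isopentane. Cutting and incomplete reagent coverage can also leave pale patches. Could these explain our result? They would have to affect all five expanded-repeat mice while largely sparing fifteen controls handled alongside them. The preserved control lattice makes that unlikely, and an adjacent H&E section would distinguish empty holes from intact cytoplasm lacking activity.

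Next, the enzymes pass electrons from NADH to tetrazolium, depositing insoluble formazan nearby. Our sections are unfixed and stained immediately, so little activity should be lost, and the no-substrate slide checks background reduction. Sarcoplasmic reticulum contributes too, and inactive mitochondria would look like absent ones. In mitochondria-rich soleus, however, the pattern is largely mitochondrial, so this limits our wording without overturning the reading.

We could say that the 200-repeat mice have moth-eaten fibres, with disrupted intermyofibrillar oxidative activity consistent with disturbed mitochondrial distribution. The normal 0-repeat and 23-repeat animals associate this with the expansion rather than GFP expression, although a second line would be needed to exclude an insertion effect. SDH staining would confirm the mitochondrial contribution, and mitochondrial immunostaining or electron microscopy would show whether the organelles are physically missing from the pale areas.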